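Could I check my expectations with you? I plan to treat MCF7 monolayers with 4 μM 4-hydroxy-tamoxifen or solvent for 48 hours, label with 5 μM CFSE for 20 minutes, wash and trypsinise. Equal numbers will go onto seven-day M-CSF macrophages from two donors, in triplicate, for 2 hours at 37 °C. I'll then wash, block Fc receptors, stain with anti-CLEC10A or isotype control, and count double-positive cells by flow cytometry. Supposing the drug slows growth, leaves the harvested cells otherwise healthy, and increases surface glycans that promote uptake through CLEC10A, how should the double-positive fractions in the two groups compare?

An MCF7 cell in the treated group spends two days dividing slowly and accumulating the altered glycans. It receives CFSE only afterwards, so neither group has time to dilute the dye appreciably, and counting equal numbers removes the difference in yield. If it were dying, macrophages could clear it regardless of its glycans. That would require an excess of dead cells comparable to the extra uptake, however, and the harvested cells are stipulated to be healthy. Two hours of coculture is unlikely to create such a gap.

The cell next spends a few minutes in trypsin, which removes some surface glycoproteins. To erase the comparison, digestion would have to strip nearly all the additional ligand. CLEC10A recognises terminal GalNAc, including Tn structures on densely glycosylated mucins that are relatively resistant to proteolysis, and both groups receive the same digestion. A brief harvest is therefore more likely to narrow the difference than abolish it. Nor is a glycan state built over 48 hours likely to reverse during two hours without drug.

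The macrophage then binds the cell and begins engulfment, taking some CLEC10A inside with it. This could dim the antibody signal on the very cells being counted, but they would have to fall below the positive gate to be lost. Engagement is local and the receptor recycles, so partial dimming is more likely than disappearance. Meanwhile, CFSE is covalently attached to target proteins and should remain detectable over this interval, despite some quenching in acidic phagosomes.

The CFSE-positive, CLEC10A-positive fraction should therefore be higher with 4-hydroxy-tamoxifen-treated targets than with solvent-treated targets. The size of the increase may differ between donors with their CLEC10A expression, so the comparison is best made within each donor. Double positives include firmly attached as well as engulfed targets, but under the stated supposition both favour the treated group.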